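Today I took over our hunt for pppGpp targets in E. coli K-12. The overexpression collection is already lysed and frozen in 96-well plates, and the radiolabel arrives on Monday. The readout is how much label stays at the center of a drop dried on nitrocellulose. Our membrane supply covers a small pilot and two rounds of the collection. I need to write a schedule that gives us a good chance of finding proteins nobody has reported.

My first instinct is to run duplicates and sort out specificity afterward. But what will a new binder be scored against? Every well contains host GTPases that can hold pppGpp, and some wells overproduce one. Those bright wells enlarge the standard deviation, so a modest selective binder could miss the threshold twice and never reach follow-up.

I will therefore spend one complete round without competitor and the other with 100 µM unlabeled GTP. Wherever the nucleotides share a site, the probe's apparent Kd rises by a factor of 1 + [GTP]/Kd(GTP). Selective sites should be little affected and become easier to see. I still need the plain round for real targets that accept both nucleotides.

Monday is for the pilot, with empty vector, a GTPase and an established selective binder under both conditions. I want GTP to reduce the first two without spoiling the third's separation. If it does not, I will try other concentrations, since 100 µM is only a working value.

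Then come the two rounds. Each reaction gets 10 µL lysate and 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. It sits for 10 minutes at room temperature before I spot about 2 µL.

My spreadsheet will use fraction bound = (inner signal − inner area × outer-ring signal per area)/total signal, followed by Z = (fraction bound − plate mean)/plate standard deviation. Each plate and condition gets its own statistics, with controls left out. Exceeding 2.5 in either round earns follow-up.

Hits lost with GTP probably bind it too, while those kept or gained may be selective. I will look at their raw fractions in case only the spread changed, then purify candidates for titrations and competition. There is too little evidence to predict how many extra targets this yields, so I will tally that after confirmation.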